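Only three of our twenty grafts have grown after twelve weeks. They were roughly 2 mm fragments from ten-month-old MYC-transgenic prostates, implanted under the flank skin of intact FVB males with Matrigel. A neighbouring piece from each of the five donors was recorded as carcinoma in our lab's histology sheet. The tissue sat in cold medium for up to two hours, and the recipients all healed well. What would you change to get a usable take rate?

I'd graft under the kidney capsule, where the blood supply is much better. Implant 1 mm pieces, ideally within an hour, and add a testosterone implant to support probasin-driven MYC, if that's your model.

First, have a pathologist review the donor slides, because "carcinoma" may include high-grade PIN, which grafts poorly. Add keratin 5 or p63, since cribriform PIN usually keeps some basal cells even after losing its smooth muscle, whereas definite carcinoma infiltrates and has none. If your three takes share a donor, suspect the tissue and use visible tumours from older mice. Examine the failed sites too: surviving glands suggest slow growth, scarring suggests ischaemia, and dense lymphocytes suggest rejection. Use NSG hosts if you see rejection or the donors aren't pure FVB.

Passage and cryopreserve your three growers after checking their histology, since established grafts usually take better. If you just need reliable flank tumours, inject a million Myc-CaP cells into FVB males.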